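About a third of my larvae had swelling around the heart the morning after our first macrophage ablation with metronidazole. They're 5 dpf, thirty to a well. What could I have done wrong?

My best bet is crowding, since thirty larvae in a well can foul the water overnight and worsen drug stress. In order, I would check these:

- If untreated wells also have swelling, suspect crowding. Use about one larva per mL, or thirty per Petri dish, and remove dead ones promptly.
- If only drug wells do, including nontransgenics, suspect the dose. Check that 10 mM is 1.71 mg/mL, try 5 mM, and keep DMSO at or below 0.2%.
- If only treated transgenics do, suspect the ablation itself. Shorten exposure and look for expression outside macrophages.

Move this batch into fresh medium and exclude swollen fish. Next time, run all three groups at low density with fresh drug under foil, screening out any existing oedema first.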